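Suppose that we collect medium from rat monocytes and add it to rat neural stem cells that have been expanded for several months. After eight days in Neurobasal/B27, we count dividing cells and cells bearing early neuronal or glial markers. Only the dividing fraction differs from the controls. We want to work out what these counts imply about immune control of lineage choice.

First repeat the exposure below passage 10 in KnockOut DMEM/F-12 plus 2% B27, alongside Neurobasal/B27.

The reason follows from a rough relation: observed change = signal × responsiveness. Each readout has its own responsiveness. Neurobasal/B27 can push it towards zero for differentiation while sparing the proliferation response, and long expansion can do likewise for glial markers. Zero change therefore implies zero signal only when that readout can respond, which reduced division cannot establish.

Support comes from just one human line, so check your rat cells with a known differentiation inducer in both bases.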